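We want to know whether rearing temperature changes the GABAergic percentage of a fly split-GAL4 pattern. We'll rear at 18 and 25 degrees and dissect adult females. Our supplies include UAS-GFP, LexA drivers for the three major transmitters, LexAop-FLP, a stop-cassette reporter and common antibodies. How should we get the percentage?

Your supplies would let you count the part in one genotype and the whole in another. Whenever counts are obtained separately like that, the supposed part can include members that the whole never contained.

Here, dividing a flip-out count by the UAS-GFP count risks overstating the percentage, because such intersections can apparently label many neurons outside the parent pattern. The evidence is sparse and the cause unknown, so you can't assume that the error is equal at both temperatures. A change in outside labelling could pass for a change in composition.

Make the measurement inside the parent genotype. Rear split-GAL4, UAS-GFP flies at each temperature and stain them together for GFP and GABA. For every animal, divide the double-positive cells by all GFP-positive cells, and compare those fractions between temperatures. If you also count intersections, list them separately by genotype, without converting them to percentages or remainders.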